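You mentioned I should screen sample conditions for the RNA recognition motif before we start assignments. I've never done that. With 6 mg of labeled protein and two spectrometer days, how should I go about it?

I'd screen small samples by thermal shift first, then compare the best few by 15N HSQC. For a domain of about 10 kDa, 160 µL at 100 µM in a 3 mm tube takes only 0.16 mg, so you can screen with 2 mg and keep 4 mg for assignments.

Start from 20 mM sodium phosphate, pH 6.5, 100 mM NaCl and 5% D2O, adding 1 mM TCEP if there are cysteines. Check that A260/A280 is near 0.6, since RRMs often carry bacterial RNA, which a high salt wash or heparin column removes. Run the thermal shift across pH 5 to 7.5 and 50 to 300 mM salt, ideally with unlabeled protein. If you lack the instrument, leave small concentrated drops overnight and reject those that cloud.

Make six to eight NMR samples using spin desalting columns. A reasonable set is pH 5.5 (acetate), 6.0 and 6.5, each at 50 and 150 mM NaCl, plus one with 50 mM each of arginine and glutamate. Stay about a pH unit from the pI.

On day one, record a 1D and a 20 to 40 minute HSQC of each at 25 °C with identical settings, retuning and calibrating the proton pulse each time. Try the best two at 15 and 35 °C too. Look for about one backbone peak per nonproline residue, with even intensities and narrow lines. In a tie, choose lower pH and salt, which slow amide exchange and improve sensitivity.

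Concentrate the winner to 0.5 to 0.8 mM in 300 µL for a Shigemi tube, and hold it at the measurement temperature for a week before day two if scheduling allows. Repeat the HSQC, and if it has lost less than about 10%, try an HNCO, provided the protein is also 13C labeled. If every condition looks poor, add a short target RNA or revisit the construct boundaries. If you see only a few peaks near 8 ppm, first try an overnight HSQC at about 20 µM with up to 10 mM of the mild detergent CHAPS, since aggregation can make a folded domain look unfolded. Keep the detergent-free screening samples, since you can pool and reuse them.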